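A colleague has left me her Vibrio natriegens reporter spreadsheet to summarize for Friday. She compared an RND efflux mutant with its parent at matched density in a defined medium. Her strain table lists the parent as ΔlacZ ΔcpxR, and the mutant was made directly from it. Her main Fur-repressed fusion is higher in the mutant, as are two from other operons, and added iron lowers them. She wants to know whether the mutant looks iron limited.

Could envelope stress explain this? It does when efflux loss activates CpxR and lifts *hutA* alone, as in *V. cholerae* in LB. Iron rescue is ambiguous there because iron also turns Cpx off. But both of her strains lack *cpxR*, so that route cannot produce the difference, and the ordinary reading applies.

I'll calculate the mutant-to-parent ratios with their uncertainty and plot them with and without iron. My summary will say that the shared rise supports Fur derepression, consistent with iron limitation in this medium.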